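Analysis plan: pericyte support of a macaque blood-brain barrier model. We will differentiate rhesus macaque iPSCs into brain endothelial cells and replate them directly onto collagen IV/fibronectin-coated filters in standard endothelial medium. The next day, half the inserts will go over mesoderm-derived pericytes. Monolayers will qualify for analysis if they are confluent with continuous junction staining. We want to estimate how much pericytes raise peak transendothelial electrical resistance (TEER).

The estimate depends heavily on how the control is plated. Fresh human iPSC-derived brain endothelial cells replated without the ROCK inhibitor Y-27632 lose about half their peak TEER while meeting both of our inclusion criteria. Pericytes underneath restore that peak, yet add nothing detectable to inhibitor-treated cells. Our bet is that they are repairing plating stress, and we suspect macaque cells will behave similarly.

We will therefore divide one cell pool into four groups: neither treatment, inhibitor only, pericytes only, and both. Inhibitor groups will receive 10 µM Y-27632 at seeding. At 24 hours, all inserts will change to inhibitor-free endothelial medium, and co-culture inserts will move over one pericyte per five endothelial cells. We will read TEER daily for seven days and divide the co-culture peak by the monoculture peak within each plating condition.

The ratio in inhibitor-treated cells will be the primary outcome. We will report a gain there as further barrier enhancement, and a gain confined to untreated cells as dependent on plating conditions.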